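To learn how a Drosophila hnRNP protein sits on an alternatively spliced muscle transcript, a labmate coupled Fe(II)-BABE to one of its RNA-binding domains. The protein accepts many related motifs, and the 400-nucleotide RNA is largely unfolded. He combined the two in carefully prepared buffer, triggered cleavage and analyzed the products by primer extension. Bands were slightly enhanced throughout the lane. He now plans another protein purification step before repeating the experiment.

Further purification would leave the RNA's many weak sites open to binding and cutting. He should try 9% splicing-competent fly nuclear extract, with 1 mM ATP, 20 mM creatine phosphate and 0.9–1.2 µM conjugate on 0.1 µM RNA. Competing proteins probably shield those sites, and the drop in background can more than repay the radicals lost to scavenging. The benefit is unproven for his system, so he should titrate with and without extract, keeping the condition with the greatest reproducible enhancement over a matched, mock-conjugated cysteine-free control.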